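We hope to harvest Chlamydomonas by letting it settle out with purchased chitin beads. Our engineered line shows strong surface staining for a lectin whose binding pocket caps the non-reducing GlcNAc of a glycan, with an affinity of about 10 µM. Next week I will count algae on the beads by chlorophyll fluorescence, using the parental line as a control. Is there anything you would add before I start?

Add beads that have been lightly digested with an endo- and exochitinase mix. Your lectin holds only chain tips, and stock chitin may present so few that an alga cannot form the multiple bonds it needs. Cutting the chains makes more.

Try several digestion times, wash off the released sugars, and run both lines against these beads and undigested ones. Keep the shortest treatment that gives selective attachment without crumbling the beads. The benefit is unproven in algae, so judge it from that comparison, and do not reject your line on stock beads alone.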